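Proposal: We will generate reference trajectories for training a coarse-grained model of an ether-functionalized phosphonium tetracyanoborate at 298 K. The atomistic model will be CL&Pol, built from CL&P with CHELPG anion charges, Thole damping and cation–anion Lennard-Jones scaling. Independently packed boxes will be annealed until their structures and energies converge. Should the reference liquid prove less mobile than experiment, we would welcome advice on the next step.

Review: Poor equilibration is the obvious suspect for a sluggish liquid, but convergence from independent starts answers that. My concern is that a responsive layer is being built on numbers obtained by an indirect fit. Inner contributions can trade off against each other with hardly any change to the fitted target, and the added layer may be far less forgiving of the split that happened to be chosen.

CHELPG probably makes such an arbitrary split between boron and the carbons, which the Drude dipoles then exaggerate. Although that mechanism is unconfirmed, the authors should expect to need their fallback. These charges produce anion aggregates in this polarizable liquid, with diffusion at roughly a quarter to a seventh of its proper rate, even when the CL&P parent seems sound. The coarse-grained model would learn the aggregates as real structure, and rescaling its time would not remove them.

The next step should be a run that differs only in using atomic dipole moment corrected Hirshfeld (ADCH) anion charges, and I would do it before any training. Obtain them from the optimized anion's wavefunction, symmetrize them to a net charge of −1, and ensure that each core–Drude pair carries its atom's full ADCH value. Leave like-ion well depths unscaled, as proposed, since the cure depends on that. Accept the trajectories once the excess anion–anion contacts have gone and both density and diffusion agree with measurement.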